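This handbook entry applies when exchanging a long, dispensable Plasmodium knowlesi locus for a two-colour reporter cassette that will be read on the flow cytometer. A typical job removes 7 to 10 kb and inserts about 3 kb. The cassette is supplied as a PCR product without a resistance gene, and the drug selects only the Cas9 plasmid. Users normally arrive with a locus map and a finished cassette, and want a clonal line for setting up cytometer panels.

1. Choose one good guide within 5 kb of both boundaries. A second is usually needless work, because editing declines gently over this range, probably because cut parasites lack canonical end joining and die unless repaired.
2. Give each arm at least 800 bp. This choice matters most. At the full distance, expect about half the survivors to be edited, and only about a quarter as many with 400 bp arms.
3. Attach the arms successively with nested primers. A 3 kb cassette makes a 4.6 kb donor. Above about 6 kb, assembly becomes poor, so build a plasmid and preserve the arm length.
4. Run the cytometer after recovery, usually at two to three weeks, since free donor can fluoresce early on.
5. Gate on infected cells and record the double-positive fraction, p. The expectations above come from limited evidence, so trust your own reading.
6. Screen at least ln(0.05)/ln(1 − p) clones for 95% confidence of finding one. Verify both junctions and loss of the old locus, because unedited parasites persist.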